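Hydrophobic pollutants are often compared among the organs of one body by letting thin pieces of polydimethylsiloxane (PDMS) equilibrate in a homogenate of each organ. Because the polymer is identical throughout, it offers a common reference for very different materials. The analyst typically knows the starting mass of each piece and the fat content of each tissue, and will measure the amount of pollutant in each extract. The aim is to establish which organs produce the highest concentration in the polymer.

PDMS takes up lipid to an extent that depends on the organ but does not follow its fat content. Brain is fattier than kidney, yet tends to add only half as much weight, about 0.3% against 0.6%. Since this lipid brings pollutant with it, extracts overstate the polymer concentration unequally. An adjustment scaled to fat content can order the organs backwards, while a uniform one ignores uptake differences of twofold or more.

Each piece must therefore supply its own correction. Weigh it clean and dry on a microbalance to obtain m. After equilibration, wipe it, rinse briefly in water, dry and reweigh. With f as the gain divided by m, the polymer concentration is

C = A / [m(1 + Kf)],

where A is the blank-corrected amount extracted and K is the compound's lipid/PDMS partition coefficient, roughly 23 if unknown. Every 1% of gain left uncorrected adds nearly a quarter to the result.

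Evidence for the size of the organ difference is thin, and individuals may reverse it. Replicates and blanks show whether it holds in a given material.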